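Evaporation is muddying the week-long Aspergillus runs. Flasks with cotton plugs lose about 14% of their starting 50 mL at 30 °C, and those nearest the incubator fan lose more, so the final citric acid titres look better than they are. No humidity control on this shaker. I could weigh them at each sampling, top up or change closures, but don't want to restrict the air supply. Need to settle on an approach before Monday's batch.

Keep the cotton plugs, weigh the flasks, and top up with sterile water just before each sample. That leaves the air supply alone and stops the medium concentrating, which correcting the numbers afterwards can't do. Your 14% loss is about 1 mL a day and inflates titres by about 16%.

On Monday, weigh each flask with its plug after inoculation, to 0.01 g. At each sampling, ideally every day or two, add water to restore the target weight, swirl, take the sample and reweigh. That becomes the next target, so you never replace sample volume with water. Keep the stops short and the plugs dry, because citric acid production is sensitive to interrupted aeration. Use ultrapure water, since traces of manganese can cut the yield.

Randomise positions and rotate the flasks at each sampling. Include uninoculated flasks near to and far from the fan as a check, because respiration also accounts for a little weight loss. An open tray of water, secured off the platform, should help if the incubator tolerates humidity.

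If you'd rather avoid additions, just weigh and multiply each titre by the actual volume over the volume expected without evaporation. For your earlier runs, multiplying by 0.86 gives a rough correction, though it won't remove the fan effect.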